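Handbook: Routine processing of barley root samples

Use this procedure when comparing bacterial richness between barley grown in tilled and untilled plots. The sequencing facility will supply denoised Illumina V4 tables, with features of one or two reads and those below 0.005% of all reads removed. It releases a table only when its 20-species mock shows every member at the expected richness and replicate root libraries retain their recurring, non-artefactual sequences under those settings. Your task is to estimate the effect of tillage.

A hasty decision to clean these tables further could discard true members while correcting nothing. Extra work is needed when a mock stays several-fold too rich under mild filtering, as can happen with Illumina 16S reads run through QIIME 1 uclust and ChimeraSlayer. That calls for checking chimeras and contamination and replacing the pipeline, since forcing the count down can lose real species. Our tables arrive denoised, with a mild filter already supported by both the mock and the roots. Proceed with the standard analysis.

1. File the facility's quality report with the table. It records the settings and control results that you will need when writing the methods.
2. Keep the supplied abundance filter. The mock has the right members and the right richness, so there is no surplus to remove.
3. Remove chloroplast and mitochondrial features, and set the control libraries aside. Barley organelle DNA can amplify with these primers and should not count towards bacterial richness.
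4. Match each library to its plot, and retain one library per sample by a rule chosen in advance. Technical replicates are not independent evidence about tillage.
5. Inspect the remaining read totals, choose a common depth with treatment labels hidden, and rarefy to it. Deeper libraries reveal more features, so unequal depth could imitate a treatment effect. Record any samples too shallow to include.
6. Count the features in each sample and average the counts within each plot. Tillage is applied to plots, which makes the plot the unit of replication.
7. Compare tilled with untilled plots, including field blocks in the model if the design has them. Give the difference with a confidence interval so that readers can judge its size and precision.

Report the tillage effect using the facility's pipeline and filter as delivered.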